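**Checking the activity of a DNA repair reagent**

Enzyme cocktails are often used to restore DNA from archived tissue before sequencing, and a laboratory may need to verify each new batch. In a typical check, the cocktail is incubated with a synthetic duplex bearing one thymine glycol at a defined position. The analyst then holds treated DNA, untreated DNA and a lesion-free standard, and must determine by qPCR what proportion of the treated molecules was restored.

Thymine glycol stalls polymerase incompletely, so priming ahead of it makes even an inactive batch appear somewhat active. Design the primer to terminate one nucleotide beyond the damage (+1), with A opposite the lesion and the 3′ base opposite its 5′ neighbor. With non-proofreading Taq, this overlap delays unrestored molecules by some five to six cycles. Proofreading polymerases are unsuitable because they leave only about one.

Support for +1 over shorter primers is limited to one sequence context. Compare endpoints from −1 to +2, choosing the greatest delay that leaves the standard amplifying efficiently.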